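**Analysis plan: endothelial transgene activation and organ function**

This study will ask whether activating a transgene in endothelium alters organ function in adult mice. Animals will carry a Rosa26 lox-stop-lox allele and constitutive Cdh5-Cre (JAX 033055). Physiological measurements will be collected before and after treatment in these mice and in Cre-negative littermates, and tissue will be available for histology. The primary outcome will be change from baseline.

**Rationale.** The littermate comparison alone cannot identify the responsible cell type. In C57BL/6 mice with Rosa26 HyPer-DAAO, this driver activates expression in endothelium and in nearly all lumbar dorsal root ganglion (DRG) and nodose neurons. With any other allele, we will treat that pattern as a possibility to check. Wherever sensory neurons could affect an outcome, attribution will rest on replication with a second driver.

1. **Classify outcomes.** Before collecting data, we will record which outcomes sensory neurons could influence. Those they cannot influence will be analyzed with Cdh5-Cre alone.

2. **Replicate.** For all others, we will cross the same allele to Tie2-Cre (JAX 008863). With HyPer-DAAO, this driver produces arterial expression and no detectable expression in DRG neurons.

3. **Verify activity.** We will confirm that the transgene functions in vessels of both crosses, so that failed activation is not mistaken for absence of a vascular effect.

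4. **Map expression.** DRG and the ganglia supplying the organ will be taken from untreated adults and stained for the transgene, NeuN and an endothelial marker. Nodose ganglia will be included for any organ with vagal sensory input, since their sparing by Tie2-Cre is not established. Vessels will serve as positive controls and Cre-negative, allele-positive littermates as negative controls. Any leak or background will be resolved before scoring. Staining will establish where expression occurs, without explaining its cause.

5. **Estimate effects.** Both crosses will receive identical treatment. For each, we will subtract the mean change in Cre-negative littermates from that in Cre-positive mice and give a confidence interval.

6. **Interpret.** An effect confined to Cdh5-Cre will implicate neurons, although endothelium may contribute. If Tie2-Cre also labels relevant neurons, we will validate another driver. If it spares them and the effect is shared, we will note that both drivers can target blood cells and report the result as supporting an endothelial origin.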